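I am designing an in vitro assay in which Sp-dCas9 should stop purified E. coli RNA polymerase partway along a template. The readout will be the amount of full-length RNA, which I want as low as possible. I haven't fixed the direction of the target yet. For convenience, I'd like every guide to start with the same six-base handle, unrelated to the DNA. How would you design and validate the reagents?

The target's direction matters most, and it determines whether the handle is a concern.

1. Point the PAM toward the oncoming polymerase if you can. An ordinary guide blocks almost completely from this PAM-proximal side, even with the restart factor GreB. A six-base handle has no detectable effect there.

2. If polymerase must enter from the PAM-distal side, leave the handle off. An unpaired 5′ tail of that length lets more polymerase through, despite an unchanged targeting sequence. This is established for one target without GreB. Don't assume a shorter handle is safe, although you can disregard bases confirmed to be trimmed before loading.

3. Decide whether a plain guide is enough. Plan on roughly 40% PAM-distal read-through, or 70% if GreB is present.

4. For better blocking, take the plain guide's first six or seven bases, write their reverse complement, and attach it to the 5′ end. In that same purified system, this inverted repeat brings read-through to around 10% without GreB. It likely works by pairing with the displaced strand and bridging the DNA bubble. Confirm the gain at your own target.

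5. If the handle is indispensable, compare guides with and without it in replicate single-round PAM-distal reactions. Hold dCas9 occupancy, transcription time and GreB constant. Include no-dCas9 and PAM-proximal controls, and decide beforehand how large a difference you can accept.

6. Read the controls first. If the PAM-proximal block fails, check dCas9 binding. If neither guide blocks on the distal side, the comparison says nothing about the handle.

7. If the handle raises only PAM-distal yield, you have detected the problem, though not its cause, and should flip the target or abandon the handle. If both yields agree within your tolerance and sit clearly below the no-dCas9 level, keep the handle for those conditions.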